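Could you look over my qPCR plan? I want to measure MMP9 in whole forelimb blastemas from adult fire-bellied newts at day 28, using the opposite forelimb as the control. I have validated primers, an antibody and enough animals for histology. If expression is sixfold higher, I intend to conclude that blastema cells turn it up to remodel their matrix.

That conclusion needs a check on blood. Your newts' erythrocytes contain metalloprotease transcripts and clump in blastema vessels, so their RNA will be in your tubes. They are tied to bulk enrichment for Newtic1, but that isn't established for MMP9. Results also vary by lab, so test your own animals.

Run the primers on whole blood first. If it is positive, separate erythrocytes from leukocytes: wash on a 15 µm mesh, spin the retained cells through 30% Ficoll PM400 at 100 g for 20 minutes, and assay the pellet.

Most importantly, stain day 28 sections even if blood is negative, since red cells at the wound can differ from circulating ones. Mark erythrocytes and vessel walls explicitly, because DAPI labels red cells too, and look for signal in the lumen. As MMP9 is secreted, try in situ hybridization alongside a globin probe. Transcript concentrated in globin-positive cells would implicate them.

Pending localization, describe any rise as belonging to the whole blastema and list erythrocytes among its possible sources.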